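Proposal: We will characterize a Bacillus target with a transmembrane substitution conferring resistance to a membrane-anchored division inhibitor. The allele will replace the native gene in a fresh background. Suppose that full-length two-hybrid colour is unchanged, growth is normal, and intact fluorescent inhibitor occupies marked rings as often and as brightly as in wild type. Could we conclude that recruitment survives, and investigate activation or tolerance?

Review: The fresh background answers the usual concern about a second mutation causing resistance.

The argument resembles a risky one, in which a steady surrogate signal stands for binding in the cell. For unknown reasons, helix substitutions can leave full-length two-hybrid colour unchanged while abolishing septal recruitment. That misleads, however, only when the inhibitor is actually missing from the septum.

In your scenario it is seen there at normal levels, with no wild-type target available to bring it in. Recruitment would be established directly, and the two-hybrid would merely agree.

Yes, draw that conclusion and proceed as proposed. Investigate activation or tolerance, starting with cell length without inhibitor, since hyperactive division mutants are typically short.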